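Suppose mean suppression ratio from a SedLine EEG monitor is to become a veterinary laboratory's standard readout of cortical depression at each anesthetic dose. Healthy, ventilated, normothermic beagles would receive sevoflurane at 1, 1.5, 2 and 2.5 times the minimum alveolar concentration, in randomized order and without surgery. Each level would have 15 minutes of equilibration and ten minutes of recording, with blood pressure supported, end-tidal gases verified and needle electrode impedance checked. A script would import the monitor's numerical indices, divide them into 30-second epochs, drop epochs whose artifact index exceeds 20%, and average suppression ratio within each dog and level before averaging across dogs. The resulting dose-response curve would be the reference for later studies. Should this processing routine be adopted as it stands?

Your design deals with the main physiological distortions. Temperature, ventilation and blood pressure are controlled, randomization spreads order effects, and 15 minutes at a verified end-tidal concentration should let the brain approach equilibrium. Averaging within dogs first also weights the animals equally.

That leaves the rejection step. If the artifact index flags only interference unrelated to brain state, the surviving epochs will represent each recording fairly, and you should see suppression rise with dose. But you could also get a smooth, rising curve if the monitor flagged suppression itself. Its proprietary algorithm was developed for humans, and a nearly flat canine trace, or an abrupt burst after one, could be classed as a faulty signal. Good impedance would not exclude this, because the misclassification would occur with perfectly connected electrodes.

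The effect could be large. If half a dog's epochs had a suppression ratio of 90% and half 30%, the mean would be 60%. Losing two thirds of the more suppressed epochs would reduce it to 45%. A fully suppressed dog might lose every epoch, leaving the less affected dogs to define that dose. This risk is greatest at 2 and 2.5 times the minimum alveolar concentration, where suppression should be deepest and real movement artifact least likely.

I cannot tell whether your monitor does this, and neither can a script that sees only its numerical indices. Any such bias would pass into every later study using the curve.

I would therefore not adopt the routine as it stands. First tabulate rejection by dog and dose, and have someone blind to dose compare raw EEG from rejected and retained epochs with the reported suppression ratios. Keep the 20% cutoff only if it removes real contamination while sparing true suppression, and otherwise base exclusions on the raw trace.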